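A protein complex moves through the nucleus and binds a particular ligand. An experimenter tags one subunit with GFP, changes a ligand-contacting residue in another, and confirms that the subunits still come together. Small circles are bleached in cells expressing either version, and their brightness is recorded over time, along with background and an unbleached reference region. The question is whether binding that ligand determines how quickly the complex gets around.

Brightness returns as unbleached molecules enter the circle. Calculate (spot − background)/(reference − background), scale it to its prebleach mean, and read the half-recovery time t½. A uniform circle of radius w gives D ≈ 0.22w²/t½.

Molecules travel mainly while unbound. With rapid exchange on nearly immobile sites,

D ≈ D_free/(1 + L + P),

where L and P are the bound-to-free ratios for the ligand and for other partners. D_free varies roughly with the inverse cube root of mass, so large changes in D usually come from the denominator.

Lowering either L or P raises D, and an assembly check measures neither. Isolating L therefore takes two further measurements.

First, establish that P is preserved. Purify both complexes and compare endogenous slow partners, such as RNA polymerase II, per recovered complex across replicates.

Second, establish that L is abolished by assaying direct binding and ligand-dependent activity in the actual construct. Otherwise, unchanged D may just mean unchanged binding.

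With both established, higher D implicates the ligand, while unchanged D suggests a minor contribution across the tagged pool.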